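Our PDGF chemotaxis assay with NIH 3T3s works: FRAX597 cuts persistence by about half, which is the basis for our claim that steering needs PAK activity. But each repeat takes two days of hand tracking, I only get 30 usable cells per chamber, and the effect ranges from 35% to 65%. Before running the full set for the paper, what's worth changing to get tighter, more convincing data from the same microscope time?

First test the claim. In fibroblasts, inhibited PAK seems to act as a scaffold, driving excess PI3K signalling that can swamp gradients. Results vary between labs, so check whether FRAX597 raises phospho-AKT or cortactin rings.

Then compare vehicle, FRAX597, 10 µM LY294002 and both, with and without a gradient. Provided chemotaxis survives LY294002 alone and PAK stays inhibited, rescue argues against your claim. A defect remaining despite PI3K suppression supports it.

A second inhibitor, such as 1 µM G-5555, addresses FRAX597's other targets but shares this problem.

Automate tracking. Label nuclei with SiR-DNA (about 250 nM, checking that migration is unaffected), image at 10x every 10 minutes across several positions, and use TrackMate with StarDist, validated against hand tracks.

Make forward migration index your main readout and report speed alongside it, because persistence can fall without any loss of steering. Your existing tracks can test this today. Compare equal track durations, since persistence estimates depend on them.

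Your spread is unsurprising with 30 cells. Aim for 100, run conditions simultaneously, fix starvation time and density, and analyse each day as one paired replicate.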